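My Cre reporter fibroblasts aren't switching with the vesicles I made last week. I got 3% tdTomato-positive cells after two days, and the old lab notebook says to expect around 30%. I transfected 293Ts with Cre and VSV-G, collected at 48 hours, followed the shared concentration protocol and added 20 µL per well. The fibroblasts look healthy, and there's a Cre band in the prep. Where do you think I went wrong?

Most likely you added too few active vesicles, and I'd suspect the concentration step first. A Cre band doesn't clear it, because free protein and debris give the same band.

Check the shared protocol against what the notebook's author actually did. A 0.22 µm filter or hard clearing spin can remove larger vesicles, a slow final spin leaves them behind, and a larger resuspension volume dilutes your 20 µL. I'd clear at 500 × g for ten minutes, filter through 0.45 µm PES, spin at 100,000 × g for 90 minutes, and resuspend gently in a hundredth of the starting volume.

Next is weak VSV-G expression, which leaves vesicles unable to fuse. Producers should show syncytia by 48 hours, so if they didn't, blot for VSV-G and retransfect with verified plasmid. Third is storage, so use the prep fresh or freeze single-use aliquots at −80°C.

For now, try 5, 20 and 80 µL with 4 to 8 µg/mL polybrene, matching the notebook's well size, and read at 72 hours. A steep rise means you mainly need more. Include a known Cre source, and thaw earlier reporter cells if that also switches poorly.

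On the next prep, test equivalent fractions from each step to find the loss. If even the starting medium is weak, fix the transfection first.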